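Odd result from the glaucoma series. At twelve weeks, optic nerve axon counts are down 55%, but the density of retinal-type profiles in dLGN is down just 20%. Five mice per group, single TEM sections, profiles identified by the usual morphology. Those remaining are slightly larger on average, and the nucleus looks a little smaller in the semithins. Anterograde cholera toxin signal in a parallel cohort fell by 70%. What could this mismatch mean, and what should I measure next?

Your density probably understates terminal loss. Shrinkage of the dLGN concentrates survivors, and larger profiles appear in more sections. Interneuron dendritic terminals can be large with pale mitochondria, so may also be counted as retinal. The size increase could reflect swelling or preferential loss of small boutons.

Measure dLGN volume first, by Cavalieri sampling of a complete series, perhaps from the tracer cohort. Then obtain bouton density with a physical disector, blinded, excluding profiles that receive synapses or arise from dendrites. Interneuron terminals may not look retinal in every preparation, so check a sample from each group through serial sections, since single sections often miss both features. Multiply density by volume, ideally within the same mice. For illustration, 25% less volume and 15% greater bouton height would turn your 20% decline into nearly 50%.

Cholera toxin also depends on uptake and transport, which can fail before axons disappear. If corrected totals remain high, terminals may be persisting or sprouting, which sparse genetic labelling of retinal arbors would help distinguish.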